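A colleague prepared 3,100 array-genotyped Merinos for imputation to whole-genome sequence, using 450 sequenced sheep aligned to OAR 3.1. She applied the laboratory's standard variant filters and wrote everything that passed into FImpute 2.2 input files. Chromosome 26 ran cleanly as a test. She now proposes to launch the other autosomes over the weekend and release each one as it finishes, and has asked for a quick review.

Sequence variants crowd into some regions where array markers are scarce, and one such region can abort a whole FImpute chromosome. Her test cannot rule that out elsewhere. She should first count both per 1-Mb window and flag marker-poor, variant-rich windows against chromosome medians. She should cut chromosome 10 at 70–74 Mb from reference, targets and map, then renumber the markers. Evidence for that crash is thin, so her counts are a useful check. Other flagged blocks should go only if they stop a run, and otherwise be released with an accuracy warning.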